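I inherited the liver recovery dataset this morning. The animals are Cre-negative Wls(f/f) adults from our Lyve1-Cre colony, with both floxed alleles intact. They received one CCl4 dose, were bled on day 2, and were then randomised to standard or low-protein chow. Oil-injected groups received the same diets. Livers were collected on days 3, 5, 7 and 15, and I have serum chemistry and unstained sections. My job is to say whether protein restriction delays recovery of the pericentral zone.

The colony name makes me pause. When endothelial Wls is deleted before a single CCl4 dose, mice can escape detectable injury even with some Cyp2e1 staining left. A tidy liver on day 7 then says nothing about healing. Other zonation mutants can have reduced or unchanged damage, so each genotype needs measuring. For a question about Wls in repair, I would dose first, induce deletion afterwards and confirm matching injury.

These animals have no Cre, however, and their floxed alleles are intact. Their endothelium secretes Wnts normally, so they met CCl4 with ordinary zonation. The diets began afterwards and could not have altered its activation. I can analyse this as a standard recovery experiment.

1. I will code the slides so that I score them without knowing the diet.
2. I will summarise day 2 ALT/AST by assigned group as the routine baseline description. I expect large rises over the oil groups in both arms.
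3. I will measure necrotic area on H&E at each harvest and assess perivenous F4/80 staining on days 3 and 5.
4. I will measure glutamine synthetase, Cyp2e1 and E-cadherin domains on days 5, 7 and 15. Each arm will be compared with oil-injected mice on the same chow, since diet may shift those markers.
5. I will average fields within each mouse, then fit diet, CCl4 treatment, day and their interactions, reporting differences with confidence intervals.

Mice on standard chow should be close to normal by day 7. Some perivenous E-cadherin through day 5 belongs to ordinary healing, so I will only count it if it lingers. If necrosis or disturbed zonation lasts longer on low-protein chow, I will report delayed recovery. The existing cohort answers the question, and I can book the stainer today.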